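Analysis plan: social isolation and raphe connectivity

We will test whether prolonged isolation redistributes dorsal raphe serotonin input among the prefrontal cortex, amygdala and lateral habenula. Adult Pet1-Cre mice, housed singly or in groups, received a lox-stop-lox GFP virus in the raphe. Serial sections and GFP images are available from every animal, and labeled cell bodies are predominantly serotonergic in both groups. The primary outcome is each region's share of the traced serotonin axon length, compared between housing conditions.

Cre-dependent viruses can also label non-serotonergic neurons, which may supply roughly 1–10% of labeled ascending axons, varying by animal. Their contribution to particular targets is poorly known and could distort regional shares, whatever the cell body counts show.

We will therefore co-stain every target for GFP, serotonin transporter and serotonin. Only GFP fibers that either marker follows across successive confocal planes will enter the housing comparison. We will report specificity (colabeled length divided by total GFP length) per region and animal, and tabulate GFP-only length separately as unconfirmed.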